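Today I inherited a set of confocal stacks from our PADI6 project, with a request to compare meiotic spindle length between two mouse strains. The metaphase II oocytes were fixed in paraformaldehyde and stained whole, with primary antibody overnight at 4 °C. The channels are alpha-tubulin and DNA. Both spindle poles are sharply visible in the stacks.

Most people would simply measure from pole to pole, and I will too. Overnight staining or storage worries me when the target is a lattice protein such as PADI6 or MATER, which can acquire a spurious cortical ring. My channel is tubulin, which is much less affected, so I will measure lengths in three dimensions, blind to strain. If we add PADI6 later, I will stain promptly for one hour at room temperature and check against delayed cells, since labs differ on whether the ring appears.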